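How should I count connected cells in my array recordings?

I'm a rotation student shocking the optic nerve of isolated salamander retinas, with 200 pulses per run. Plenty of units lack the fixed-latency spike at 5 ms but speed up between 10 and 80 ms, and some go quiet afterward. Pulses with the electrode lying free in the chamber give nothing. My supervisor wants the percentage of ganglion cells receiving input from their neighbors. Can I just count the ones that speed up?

That count could be far too high. The speeding up generally persists when gap junctions are blocked, even as the quiet period disappears. Shocking the nerve may briefly make cells more excitable in themselves, and neither a missing 5 ms spike nor your chamber control rules this out.

Keep separate tallies for excitation and suppression, using units above 1 Hz. Set bin edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms, and test each bin's rate against the 320 ms before the pulse by bootstrapping trials with Bonferroni correction.

Then follow those units into 100 µM meclofenamic acid. Losing the quiet period tells you the blocker worked, so don't count excitation that remains as coupling. In a separate run, block inhibition with 100 µM picrotoxin plus 1 µM strychnine. Suppression sensitive to both treatments is your best evidence of feedback, probably through coupled amacrine cells.

The excitability explanation rests on limited, indirect evidence, so call it plausible at most. If you can't use drugs, label your percentage "excited by nerve stimulation" and leave the mechanism open.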